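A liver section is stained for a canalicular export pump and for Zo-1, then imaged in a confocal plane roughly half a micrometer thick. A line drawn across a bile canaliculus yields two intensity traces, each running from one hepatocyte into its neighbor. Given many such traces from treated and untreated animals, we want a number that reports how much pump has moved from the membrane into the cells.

Brightness depends on pump density and on how much membrane the slice contains. Centrally, the slice may catch microvilli or empty lumen, so both factors vary. This plausible but untested account would explain why center ratios and inside/total fractions discriminate weakly.

Two equally bright Zo-1 peaks, however, locate membrane in focus. Therefore, sum pump signal in 0.5 µm windows centered on both peaks (M). Retrieved pump enters the cytoplasm, so also sum the next 0.5 µm outward (N) and deeper 1 µm windows (F). Retrieval then lowers M/(N + F), which excludes the center entirely.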